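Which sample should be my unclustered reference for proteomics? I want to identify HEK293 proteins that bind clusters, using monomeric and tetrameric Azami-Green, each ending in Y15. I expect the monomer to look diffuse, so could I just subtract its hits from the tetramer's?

No, because you could subtract real cluster binders. Tagged monomeric Azami-Green can cluster while looking diffuse, since the cargo's oligomerization determines whether puncta show. Also, fluorescent fusions ending in Y15 assemble weakly, as is known for superfolder GFP, so move your tag to the N-terminus.

Before harvesting, check assembly by fluorescence anisotropy as well as imaging. A value below the untagged protein's indicates clusters, however smooth the cells look. Use the tagged tetramer for granules, and make your reference the same cargo with a central proline disrupting its tag.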